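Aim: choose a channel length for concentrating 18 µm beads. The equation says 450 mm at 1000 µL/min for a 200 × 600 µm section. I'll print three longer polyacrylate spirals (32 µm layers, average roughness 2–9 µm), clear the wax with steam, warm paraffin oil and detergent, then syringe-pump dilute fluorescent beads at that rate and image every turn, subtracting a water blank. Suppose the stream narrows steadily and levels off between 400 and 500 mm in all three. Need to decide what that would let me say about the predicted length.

The prediction concerns how far beads must travel before further channel stops improving their focus, and imaging successive turns measures that directly. The mean velocity is about 0.14 m/s and the hydraulic diameter is 300 µm, giving a Reynolds number near 40. The beads span 9% of the channel depth, which is adequate for inertial focusing. Narrowing to a steady width is therefore physically reasonable.

One concern is that the plateau could be an optical limit, since a rough, translucent print scatters fluorescence and a water blank does not remove that blur. To mislead, the blur would have to be wide enough to hide substantial further narrowing. Blur of a few tens of micrometres could conceal the last sharpening of the stream, but that hardly matters for collecting it from a 600 µm channel. The apparent width of a single stationary bead would show where this limit lies.

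Another concern is that roughness or residual wax could alter the flow. Roughness of 2–9 µm is under 5% of the depth and may broaden the stream slightly. Wax deposits large enough to set the plateau would be expected to cause local disturbances that differ between prints, which fits poorly with steady narrowing over the same distance in all three. Curvature also changes along a spiral, but gradually, and it is part of the design being tested.

The result would support saying that the predicted 450 mm agrees with the observed focusing length of 400–500 mm, to within the spacing of the imaged turns. About 500 mm would be a sensible design length, with little to gain from more. That conclusion applies to dilute 18 µm beads at 1000 µL/min in this section and spiral geometry, and it would not establish the equation's accuracy for other sizes, flow rates or dense suspensions.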